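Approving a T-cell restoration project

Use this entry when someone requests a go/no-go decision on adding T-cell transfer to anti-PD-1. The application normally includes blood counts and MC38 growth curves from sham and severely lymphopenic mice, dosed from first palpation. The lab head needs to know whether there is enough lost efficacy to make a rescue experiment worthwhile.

1. Never reject the project because both hosts responded early. Residual T cells can suffice against just-palpable tumors.
2. Request an anti-PD-1-only pilot, with isotype controls, in both hosts at several sizes, including 100–200 mm³. Laboratories get conflicting results there.
3. If advanced tumors resist in shams too, give all arms chemoradiotherapy first. Blockade can then help shams without helping depleted mice. Confirm this locally, because evidence is limited.
4. Size the rescue experiment from the between-host difference in antibody benefit, since that is what transfer must recover.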